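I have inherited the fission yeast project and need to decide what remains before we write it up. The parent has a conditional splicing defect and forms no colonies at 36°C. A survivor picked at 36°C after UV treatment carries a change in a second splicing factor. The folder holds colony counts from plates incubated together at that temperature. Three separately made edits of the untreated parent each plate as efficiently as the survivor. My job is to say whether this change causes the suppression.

My first question is whether the change lost anything by leaving its original genome. UV survivors can carry several variants that jointly lift them over the threshold for growth. When that happens, the main suppressor may look dead on its own at the selection temperature, and I would need slightly cooler plates to see it work.

That has not happened here. All three edits plate like the survivor at 36°C, so the change delivers the full rescue without the other UV-induced variants. Cooler incubators would add nothing to the causal claim, and I will stay at 36°C.

I will divide colonies by cells plated for each culture and show the parent, the survivor and each edit separately, with the spread among replicates. Having three independent edits reassures me that a stray mutation from transformation is not responsible. To finish the routine genetics, I will restore the original base in the survivor and check the allele's cost in wild type. I would also like a direct splicing measurement. Meanwhile, I can write that the change is sufficient for suppression.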